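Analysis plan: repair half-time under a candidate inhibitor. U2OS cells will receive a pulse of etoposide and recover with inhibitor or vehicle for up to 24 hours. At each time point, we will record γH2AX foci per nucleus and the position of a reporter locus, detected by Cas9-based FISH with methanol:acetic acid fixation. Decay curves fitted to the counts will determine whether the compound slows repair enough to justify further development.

Curves will include only samples fixed in methanol and stained with both primary and secondary antibodies before meeting acid. Applying acid first extracts histones and nearly erases mild damage, which could make repair appear complete too early. Completed staining withstands acid without crosslinking, so counts will receive no loss correction. Because contrast and measured colocalization can decline, thresholds will come from fully processed samples, and comparisons will stay within one protocol. Experience elsewhere is mixed, so before fitting we will confirm that early and late counts after FISH match methanol-only controls.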